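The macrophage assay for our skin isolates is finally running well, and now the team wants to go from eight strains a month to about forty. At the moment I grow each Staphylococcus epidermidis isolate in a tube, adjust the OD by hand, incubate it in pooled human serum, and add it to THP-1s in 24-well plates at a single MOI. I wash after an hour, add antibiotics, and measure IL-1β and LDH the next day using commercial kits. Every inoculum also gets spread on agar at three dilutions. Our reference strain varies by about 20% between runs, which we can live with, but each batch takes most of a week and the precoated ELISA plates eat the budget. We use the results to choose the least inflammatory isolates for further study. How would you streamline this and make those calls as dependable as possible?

I would move everything to 96-well plates and coat your own ELISAs, running twenty isolates per batch.

1. Grow isolates in deep-well blocks, read OD on a plate reader and calculate dilutions in a spreadsheet. Frozen, precounted aliquots save more time on repeats, provided they behave like fresh cultures.
2. Opsonize in plates, using single-use aliquots of one serum pool.
3. Seed about 50,000 THP-1s per well in triplicate, keeping passage range and any PMA treatment consistent. Fill edge wells with PBS and spin bacteria on at 300 g for five minutes.
4. Replace spread plates with 10 µl spots, still counting every inoculum because clumping distorts OD.
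5. Use a matched IL-1β antibody pair, measure LDH fresh and freeze spare supernatant.
6. Include your reference strain, uninfected cells and a full-lysis control on every plate, and express IL-1β relative to the reference.

First check that eight previous isolates rank similarly in the new format. Then screen everything twice from independent cultures and retest the lowest quarter at three MOIs, treating differences around 20% as ties.

Before choosing finalists, confirm their antibiotic susceptibility, since gentamicin resistance is common in S. epidermidis and overnight growth distorts results. Poorly ingested isolates may look less inflammatory at equal MOI, so count intracellular CFU after an hour of antibiotics. Compare uptake and IL-1β with and without opsonization, which can alter each independently. IL-1β does not always follow uptake, so if loads differ, adjust inocula to match them and see whether the ranking holds. Check TNF too, and favor isolates with consistently low cytokines, low LDH and a verified dose.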